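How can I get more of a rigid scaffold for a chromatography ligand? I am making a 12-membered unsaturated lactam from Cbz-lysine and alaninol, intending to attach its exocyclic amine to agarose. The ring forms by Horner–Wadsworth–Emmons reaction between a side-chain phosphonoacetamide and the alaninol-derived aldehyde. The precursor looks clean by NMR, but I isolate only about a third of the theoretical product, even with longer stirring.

Rebuild the precursor with a removable 2,4-dimethoxybenzyl (Dmb) group on the lysine ε-nitrogen. Making that amide tertiary probably helps the chain fold, which extra stirring cannot do.

The group goes on before the phosphonoacetyl unit. Warm Nα-Cbz-lysine overnight at 40 °C in methanol with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN. Collect the solid and acylate it with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane. Attach alaninol with PyAOP/DIPEA, then oxidize with Dess–Martin periodinane.

Feed the washed, crude aldehyde over two hours into THF containing Zn(OTf)₂ (2.2 equivalents), TMEDA (1.2) and triethylamine (4), finishing near 5 mM, and leave it overnight. Four hours in 9:1 TFA/thioanisole at 50 °C then strips Dmb and Cbz, freeing your attachment point.

Using N-Dmb-alaninol may look like an equivalent shortcut, but it puts the bulk next to the aldehyde and can leave you with no ring at all. Crowding is the likely cause. Evidence on placement is limited, so run a small batch beside your present precursor first.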